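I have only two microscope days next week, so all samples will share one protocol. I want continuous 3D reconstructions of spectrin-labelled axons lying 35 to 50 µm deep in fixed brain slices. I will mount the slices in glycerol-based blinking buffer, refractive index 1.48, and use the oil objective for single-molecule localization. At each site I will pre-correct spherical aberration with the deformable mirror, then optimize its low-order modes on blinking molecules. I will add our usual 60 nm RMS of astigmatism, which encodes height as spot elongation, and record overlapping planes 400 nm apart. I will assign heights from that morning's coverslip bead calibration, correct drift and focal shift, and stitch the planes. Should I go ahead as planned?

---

The buffer at 1.48 is close to the oil at about 1.52, but the path error grows with depth. A difference of 0.04 over 50 µm gives about 2 µm. Refocusing absorbs most of that, leaving roughly 200 to 300 nm RMS of spherical aberration at an aperture near 1.4. If the mirror removes 90 percent, 20 to 30 nm remains, up to half the deliberate astigmatism. Because the error rises steeply at the pupil edge, much of the remainder is likely to be of higher order, beyond the reach of low-order optimization.

That residue matters more for height than for sharpness. Astigmatism works by separating two line foci, and spherical aberration smears each along the axis. Spots can therefore remain bright and localizable while their elongation changes less with height. Coverslip beads lack this residue, so their calibration would read weak elongation as proximity to the focal plane. If the slope fell by a third, a 400 nm slab would be reconstructed as about 270 nm. Stitching would repeat that error at every step, risking bands and gaps along the axon. A focal shift correction repositions the slabs without restoring their internal scale.

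Drift is less worrying, since it is corrected and overlapping planes provide shared structure. Bleaching and background from neighbouring planes will reduce localization counts, but spectrin is abundant, and poor blinking would be obvious at the microscope. Distorted heights could go unnoticed until both days were spent.

The calibration should therefore change before the protocol is fixed. Some distortion is likely, although its size is uncertain. Prepare a spare slice with beads lying 35 to 50 µm deep in the same buffer, and on the first morning record stacks through them after the full mirror correction. Use those depth-matched curves to assign heights, and raise the astigmatism above 60 nm if needed until elongation changes clearly over more than the 400 nm step. Then apply that setting to every sample.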